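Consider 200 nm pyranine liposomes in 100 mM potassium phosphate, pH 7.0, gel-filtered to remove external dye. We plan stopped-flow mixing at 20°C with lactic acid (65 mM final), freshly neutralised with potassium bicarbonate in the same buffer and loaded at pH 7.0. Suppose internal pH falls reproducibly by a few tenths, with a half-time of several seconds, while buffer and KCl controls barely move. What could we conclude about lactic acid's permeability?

Neutralising with bicarbonate generates one carbon dioxide molecule per lactic acid, and a fresh solution can retain much of it as dissolved gas and bicarbonate. We would therefore be adding a second permeant acid that neither control contains.

At pH 7.0, we could have roughly 10 mM carbon dioxide after mixing, against only about 0.05 mM neutral lactic acid. The gas crosses almost instantly, but hydrates slowly, releasing roughly 0.3 mM protons per second, or somewhat more with phosphate catalysis. Our trace implies roughly 2 mM per second initially. Lactic acid thus probably drives most of the early fall, but carbon dioxide could add appreciably to it and keep shifting the pH for a minute or more. That would distort the plateau and fitted half-time by a reproducible but unknown amount.

We could infer that lactic acid probably permeates, but could not extract a trustworthy permeability coefficient. We would repeat the runs with acid neutralised with potassium hydroxide, at matched pH and osmolality, and fit those traces.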